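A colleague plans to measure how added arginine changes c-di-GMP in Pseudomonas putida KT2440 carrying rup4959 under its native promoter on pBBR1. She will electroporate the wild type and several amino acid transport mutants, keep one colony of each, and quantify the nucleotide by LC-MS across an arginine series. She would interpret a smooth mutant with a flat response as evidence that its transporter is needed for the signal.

That reading could credit a transporter with what is really a plasmid fault. A single inactivating codon change in rup4959 removes crinkling, and low c-di-GMP would not be independent support, because a dead cyclase could explain both observations. There are also accounts of such plasmids being rearranged in KT2440 after electroporation, with either gentamicin or kanamycin markers, but not after conjugation. Whether those particular changes make colonies smooth is unknown.

She should build the strains by triparental mating, using a mobilizable construct. She can pool 0.75 mL of each overnight culture (recipient, E. coli donor and E. coli pRK600 helper), spin, wash and take the cells up in 50 µL of fresh LB. After a night at 30°C on a 0.45 µm filter, they go into 10 mL of M9. The plates need 100 µg/mL nitrofurantoin plus either 50–100 µg/mL gentamicin or 25 µg/mL kanamycin, to match the vector.

To keep electroporation, she should first deliver one verified stock to the wild type by both routes and streak about 50 clones from each. After 48 hours at 30°C on selective LB, she should digest plasmid from smooth clones and several crinkly ones next to the input DNA. Uniformly crinkly electroporants with normal digests would justify her route. Anything else means mating, with a stock check first if exconjugants are also altered.

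The essential work on either route is validating the smooth candidates. She should check their plasmids, preferably by sequencing, then grow the strains unselected and confirm by extraction that antibiotic-sensitive isolates are cured. She should mate fresh plasmid into those and score at least 50 streaks under the same conditions, as the occasional mutant produces two clone types.

Persistent smoothness with intact plasmid warrants complementation, and naming a transporter requires clear rescue. My recommendation is to validate the strains first and book the LC-MS for those that pass.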